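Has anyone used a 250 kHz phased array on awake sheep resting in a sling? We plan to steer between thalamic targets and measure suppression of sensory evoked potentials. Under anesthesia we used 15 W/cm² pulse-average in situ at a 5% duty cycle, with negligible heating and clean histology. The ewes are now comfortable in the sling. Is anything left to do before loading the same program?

Yes, set the intensity for each ewe first. Most awake sheep may jerk or shake their heads at that level despite clean histology and a low duty cycle, spoiling your recordings. Sonicate for about ten seconds, reduce the intensity after any reaction, and repeat until she stays calm. Recheck each beam path. Plan on roughly 5 W/cm² in situ, a third of your setting, where suppression can still be detected. That figure is unverified for slings and arrays, so confirm your effect against no-ultrasound runs and intensity-matched off-target runs.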